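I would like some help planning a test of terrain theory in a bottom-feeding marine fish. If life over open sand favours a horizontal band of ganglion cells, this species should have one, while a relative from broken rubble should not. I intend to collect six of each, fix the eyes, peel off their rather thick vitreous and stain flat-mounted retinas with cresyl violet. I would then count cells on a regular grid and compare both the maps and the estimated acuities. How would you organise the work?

The thick vitreous catches my eye, because your test depends on the middle of the retina. In the Picasso triggerfish, vitreous can be hardest to remove along the central meridian, where the visual streak lies, and mounts with remnants can be too faint to count in places. My bet is that the remnants keep the cells from staining, and I would watch for the same trouble in your fish. Simply counting everything risks mistaking missed cells for a weak streak. Acuity follows the square root of peak density, so overlooking half the cells there costs about 30%.

I would work in this order.

1. Allow spare retinas for both species. Remove the vitreous carefully, especially centrally, and sketch whatever remains.
2. Before counting, compare staining along the meridian and at the expected peak with staining near the edge. Good peripheral counts cannot vouch for the centre.
3. Mark faint areas as missing data. The counts cannot tell you how many cells were overlooked, so there is no correction to calculate.
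4. For a faint mount, my first try would be a replacement retina with the vitreous removed more thoroughly.
5. If staining is uneven or the band looks broken, take a few fish, clear one retina especially well and prepare the other normally. Stain them together and count blind on the same grid. Pale, low-count patches that match remnants and disappear in the cleared partner point to vitreous. Do this before sacrificing many more animals.
6. On even mounts, count about 200 sites, aim for a coefficient of error below 0.1 and resample the peak at half the grid size. Check crowded fields closely, since sparse sampling or undercounting could also break up a band.
7. Treat displaced amacrine cells identically in both species.

Test terrain theory only with retinas that stain evenly across the meridian and peak.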